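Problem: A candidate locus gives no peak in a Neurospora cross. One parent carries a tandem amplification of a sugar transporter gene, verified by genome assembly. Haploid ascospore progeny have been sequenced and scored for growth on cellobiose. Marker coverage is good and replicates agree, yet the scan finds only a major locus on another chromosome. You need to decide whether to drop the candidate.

Measure transporter copy number in every scored isolate before dropping it. Arrays can change length while flanking markers stay the same, so a scan can follow ancestry correctly and miss dosage. Divide deduplicated repeat depth by single-copy flank depth, preferably using the assayed cultures. Regress growth on copies within each major-locus genotype, since only one may respond. Discard the candidate only if both confidence intervals exclude a meaningful slope. The frequency of such instability is uncertain, and if counts match the parental haplotypes, the scan adequately tests the average effect.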